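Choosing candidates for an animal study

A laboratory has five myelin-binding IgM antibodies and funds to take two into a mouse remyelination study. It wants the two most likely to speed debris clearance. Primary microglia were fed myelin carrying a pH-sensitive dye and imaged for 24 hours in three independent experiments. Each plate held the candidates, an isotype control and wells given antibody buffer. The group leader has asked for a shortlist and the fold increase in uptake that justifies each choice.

The usual approach is to divide each candidate's signal by the isotype signal and advance the top two. This can send inactive antibodies into animals, because control IgM can itself depress 24-hour myelin uptake. If it halved uptake, a candidate that did nothing would appear to double it. A shared denominator preserves the order of the candidates, but cannot tell you whether any deserves to advance. That decision requires the buffer, or vehicle, wells.

1. Check the conditions. All groups need cells, myelin and matching preservative-free buffer, with antibodies at equal doses. Complement should be available, for example from 0.5% serum that has not been heat-inactivated, or real enhancement may be missed.
2. Subtract background and calculate the area under each 24-hour curve, ideally from images taken every two hours. Call the candidate T, the isotype C and the vehicle V.
3. Calculate T/V, C/V and T/C within each experiment. They are linked by T/C = (T/V)/(C/V).
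4. Average the log ratios across experiments, calculate 95% confidence intervals and transform back.
5. Keep only candidates whose T/V interval lies wholly above 1. Then require the same of T/C to establish specificity. Rank the survivors by T/V and quote that as the fold increase, with the other ratios alongside. The shortlist may be empty.
6. Before ordering animals, check that enhancement shrinks under Fc blockade and disappears with unrelated membranes. Confirm uptake by measuring CNPase in lysates with both controls. Cytochalasin D shows internalization, but cannot validate stimulation because it also stops basal uptake.

Evidence for suppression comes from one laboratory and one control product, so apply no standard correction. Read your own C/V, and try a second nonbinding IgM if it departs from 1.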